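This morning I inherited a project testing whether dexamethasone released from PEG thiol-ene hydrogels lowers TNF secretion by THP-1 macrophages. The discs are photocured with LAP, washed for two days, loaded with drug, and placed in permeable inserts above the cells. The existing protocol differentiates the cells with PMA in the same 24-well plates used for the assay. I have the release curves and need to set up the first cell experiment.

Seeing THP-1 macrophages alongside photocured PEG makes me ask where the cells are when the gel forms. If they are differentiated, detached, and cured inside it, survival can be poor, possibly because of radicals. In that case I would embed monocytes and only then give 200 nM PMA for 72 hours. I would also verify survival myself, since that advantage has not held in every lab.

These discs, however, are cured and washed before they come near a cell. The polymerization radicals are long gone, and the macrophages remain attached to their original wells. I have no reason to change the order.

I will differentiate in the plates as usual, wash out the PMA, and rest the cells. Then I will add the inserts, stimulate, and collect medium for the TNF ELISA. Blank discs, free dexamethasone, stimulated wells without discs, and unstimulated wells will serve as controls. As in any drug assay, I will express secretion per viable cell so that toxicity is not mistaken for suppression.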